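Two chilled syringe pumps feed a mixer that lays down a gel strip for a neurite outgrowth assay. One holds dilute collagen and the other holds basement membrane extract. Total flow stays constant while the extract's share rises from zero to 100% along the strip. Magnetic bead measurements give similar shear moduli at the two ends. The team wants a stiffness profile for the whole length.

The profile follows from what the pumps deliver. Wherever extract supplies a share x of the flow, it is at x times its stock strength, and collagen is at 1−x times its own.

Thinning a network removes both material and junctions, so halving collagen cuts its modulus roughly four- to eightfold. Represent each component by a power law and suppose that they bear load independently. With end modulus G₀,

G(x)/G₀ = (1−x)^a + x^b.

For trial exponents of two, this becomes 1−2x(1−x), which sinks to one half at the centre. A flat line between the ends therefore misses a soft middle. Extract may also interrupt fibril connections while being too dilute to carry much load.

In practice, anticipate a plateau to about 25% extract, values below both ends at 50–75%, and then recovery. The equation misses that plateau and is unvalidated, and the trough may move with your materials.

To obtain the real profile, probe each quarter point in three strips. Compare against the equation, taking exponents from log-log slopes of separately diluted stocks. Outgrowth in any soft zone cannot be attributed to composition alone.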